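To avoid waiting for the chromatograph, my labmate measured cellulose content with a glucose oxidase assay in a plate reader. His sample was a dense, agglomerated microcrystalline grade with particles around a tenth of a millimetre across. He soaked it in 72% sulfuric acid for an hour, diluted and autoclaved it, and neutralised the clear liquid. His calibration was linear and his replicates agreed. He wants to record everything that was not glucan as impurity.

That subtraction could label good cellulose as impurity. The enzyme sees only released glucose, and some powders of this kind are incompletely hydrolysed after such a short soak. Replicates can agree because each leaves a similar residue, and a normal crystallinity value would not clear the sample either.

The correction belongs in the digestion. He should break up the agglomerates in a ball mill, dry the powder, and give 5 mg portions four hours in 50 µL of 72% acid at room temperature. Each then receives 1.45 mL of water and an hour at 121 °C beside recovery standards. He should spin the tubes and inspect them for sediment before neutralising. Glucan is the recovery-corrected glucose mass times 0.90, divided by dry sample mass.

Because the longer soak is not widely established, he should include one-hour portions and a readily digested cellulose. His assay misses xylose and mannose, so chromatography is still needed to confirm their stability and complete the balance. Any remainder that lignin and extractives cannot explain should be recorded as unaccounted mass.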